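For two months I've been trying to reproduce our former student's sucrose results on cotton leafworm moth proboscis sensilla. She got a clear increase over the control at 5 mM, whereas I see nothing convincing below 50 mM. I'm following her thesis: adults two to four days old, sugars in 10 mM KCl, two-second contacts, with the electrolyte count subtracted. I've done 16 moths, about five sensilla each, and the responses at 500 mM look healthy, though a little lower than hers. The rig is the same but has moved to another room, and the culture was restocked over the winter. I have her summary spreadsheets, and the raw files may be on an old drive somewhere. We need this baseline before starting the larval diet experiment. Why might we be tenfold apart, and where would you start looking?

My best bet is that you're sampling different sensilla or counting spikes differently. Find that drive and count her files and yours blind, with identical settings. If the gap disappears, it's the analysis.

- Sensillum types differ in sensitivity, and she may have excluded nonresponders. Check her spreadsheets, then match type, position and exclusions.
- Weak responses can vanish in a two-second total or a high KCl subtraction. Compare control counts and noise, and try the first 500 ms.
- Feeding history or the new stock could shift sensitivity. Match starvation, sex, time in the light cycle and room temperature.

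Meanwhile, run fresh 0, 5, 50 and 500 mM sucrose, ascending, on five moths. If the gap persists, try her original strain, or build the diet experiment on your own reproducible baseline.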